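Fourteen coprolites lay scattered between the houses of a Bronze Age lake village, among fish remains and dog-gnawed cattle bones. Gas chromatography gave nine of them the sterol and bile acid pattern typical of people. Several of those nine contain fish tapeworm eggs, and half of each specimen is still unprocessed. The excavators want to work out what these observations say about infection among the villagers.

Each dropping records one gut, here plausibly a person's or a dog's. Its lipids reflect both that gut and whatever was swallowed, so a dog eating human faeces might look human, although this explanation is untested. Lipids alone therefore leave the producer open.

Guts also shed their own cells, which supplies separate evidence. Shotgun sequence the interiors of all nine, count dog (D) and human (H) reads, confirm ancient damage, and calculate D/(D+H). No cutoff is validated, so compare with blanks, sediment and securely attributed coprolites. Exclude dog-dominated specimens as possibly canine before counting infections.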